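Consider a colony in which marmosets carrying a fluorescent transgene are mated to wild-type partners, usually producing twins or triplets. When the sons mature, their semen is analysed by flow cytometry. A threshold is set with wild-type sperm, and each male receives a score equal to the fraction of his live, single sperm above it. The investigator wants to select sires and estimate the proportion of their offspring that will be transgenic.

Write a sperm's brightness as B = A + P, where A is autofluorescence and P is signal from reporter protein. For threshold T, the score is the fraction with A + P > T. That sperm's genotype appears nowhere in this expression.

In a carrier, spermatids share protein through cytoplasmic bridges, so nearly all sperm may pass T while only half carry the gene. In a non-carrier, blood stem cells acquired from a transgenic littermate produce immune cells that might supply P. That route is unproven and the evidence is slight, but roughly a third of a non-carrier's sperm can pass T. The score therefore determines neither carriage nor rank.

It follows that you must test the male's own DNA, avoiding blood and untreated skin, which contain sibling cells. Freeze and thaw cultured skin fibroblasts, then regrow them for at least five days to deplete those cells. Run controlled transgene PCR on these and on sperm. Two negatives predict no transmission, and two positives identify a sire.

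Each inherited hemizygous insertion misses half the sperm, so n unlinked insertions give transmission of 1 − 0.5^n. Mosaic founders violate that premise and need test breeding.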